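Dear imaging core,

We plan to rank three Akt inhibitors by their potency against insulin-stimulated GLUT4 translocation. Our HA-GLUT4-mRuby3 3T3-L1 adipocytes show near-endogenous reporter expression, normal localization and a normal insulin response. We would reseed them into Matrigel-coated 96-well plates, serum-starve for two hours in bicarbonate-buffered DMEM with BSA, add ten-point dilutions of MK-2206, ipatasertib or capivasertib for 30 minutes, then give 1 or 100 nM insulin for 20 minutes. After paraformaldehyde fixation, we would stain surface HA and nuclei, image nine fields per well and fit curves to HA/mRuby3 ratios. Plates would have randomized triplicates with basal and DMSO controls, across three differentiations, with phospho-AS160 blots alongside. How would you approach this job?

Ranking these drugs fairly requires that the assay not favor one for reasons unrelated to translocation, so I would start with their mechanisms. MK-2206 is allosteric and prefers inactive Akt, whereas ipatasertib and capivasertib compete with ATP. Their relative potency could therefore shift with stimulation, especially as only a fraction of Akt activity is needed to move GLUT4. That is part of the biology you are measuring, and your two insulin doses should expose it. ATP-competitive inhibitors can also raise Akt phosphorylation while blocking its activity, but blotting phospho-AS160 avoids that confusion.

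Next I wonder whether the nominal concentrations are comparable. BSA may bind the compounds to different extents, but at usual starvation concentrations I would expect modest shifts, relevant mainly to a near tie. Thirty minutes is a reasonable preincubation for these cell-permeable drugs, and the blots will help show whether they have engaged the pathway. Bicarbonate medium can drift alkaline during dosing, but ordinary prompt handling and randomized positions make a drug-specific bias unlikely.

The ratio also needs a stable denominator. Fifty minutes of drug exposure should barely change total reporter, and mRuby3 faces the cytosol, so it is not unquenched when vesicles fuse. Moving to the surface could alter how much red signal is captured, but that should follow translocation similarly for all three drugs. Any slight permeabilization by fixation would raise the background in the basal controls too, and washing should remove most compound fluorescence. Your reporter validation makes overexpression artifacts unlikely.

I would go ahead as planned, fitting each insulin dose separately against its own plate's basal and DMSO controls. I am fairly confident this will give a sound ranking of cellular potency under these conditions, with little risk of a technical artifact reversing a clear difference between the drugs.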